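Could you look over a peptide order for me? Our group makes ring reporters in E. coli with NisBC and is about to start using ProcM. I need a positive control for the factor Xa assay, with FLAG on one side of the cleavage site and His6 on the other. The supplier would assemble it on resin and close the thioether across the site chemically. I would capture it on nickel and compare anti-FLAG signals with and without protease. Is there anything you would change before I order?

Signal survives digestion when a bridge holds the two tags together, and a synthetase can only be hindered by a tag it meets while building that bridge. This matters for reporters modified by ProcM, where FLAG leaves no resistant product and HA restores some. Your ring will be closed chemically, so FLAG is fine.

Include a linear version to show that digestion works. Check both undigested signals, then calculate percent resistance as 100 times digested signal over mock-digested signal. Order the peptide with FLAG and His6 as drawn.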